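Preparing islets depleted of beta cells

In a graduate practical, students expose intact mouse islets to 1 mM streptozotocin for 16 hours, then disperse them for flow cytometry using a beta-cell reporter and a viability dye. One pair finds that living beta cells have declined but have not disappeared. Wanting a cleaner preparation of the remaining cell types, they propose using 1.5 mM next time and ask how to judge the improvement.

That small increase will probably kill nearly all cells, because GLUT2 uptake confers selectivity only over a narrow range. Evidence for the boundary is limited, so compare vehicle, 0.5, 1.0 and 1.5 mM directly. Pool shed cells with dispersed islets and count living beta, living non-beta and dead cells. Divide each living type's percentage of the total, including dead cells, by its vehicle percentage. Assuming similar recovery, this estimates survival. Accept a dose only if beta survival falls and non-beta survival remains near one. When both fall, reduce it.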